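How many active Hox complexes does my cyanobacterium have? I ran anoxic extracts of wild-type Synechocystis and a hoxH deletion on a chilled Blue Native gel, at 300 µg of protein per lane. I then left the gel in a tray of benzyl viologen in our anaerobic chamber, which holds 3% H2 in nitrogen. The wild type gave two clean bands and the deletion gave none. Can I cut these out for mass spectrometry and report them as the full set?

Best answer: Not yet, because your staining gas could be hiding even a major complex. Dissolved H2 is about 0.8 mM times its partial pressure in atmospheres, so your tray holds roughly 24 µM. Hydrogen is the substrate and also helps reactivate oxidized [NiFe] enzymes, and complexes respond unequally when it is scarce.

Run duplicate gels with the same strains and loads. Inside the chamber, seal one in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Flush it with 100% H2 at a safely vented gassing station and keep it under that gas. Photograph it without admitting air until no new bands appear. Stain the other in chamber gas with the same dye for the same time, purely for comparison.

From the pure hydrogen gel, excise every band absent from the deletion, including faint ones. Label them by apparent mass first, since different complexes can migrate together.

The evidence for this effect is qualitative and comes from one enzyme, so let your paired gels show how much it matters in your extracts.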